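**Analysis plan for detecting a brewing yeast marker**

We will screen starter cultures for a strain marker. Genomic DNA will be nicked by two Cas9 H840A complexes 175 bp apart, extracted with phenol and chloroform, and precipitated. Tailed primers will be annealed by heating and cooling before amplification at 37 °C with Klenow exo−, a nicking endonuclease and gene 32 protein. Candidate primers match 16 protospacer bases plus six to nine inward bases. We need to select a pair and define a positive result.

**Basis for primer scoring.** We will calculate the nearest-neighbor melting temperature (Tm) across each primer's entire target-matching region, excluding the 5′ tail.

That figure would overstate binding if Cas9 remained on the template during amplification. In that format, the polymerase apparently stops at the opposite complex, and the next primer can attach only through its inward 3′ overhang, which must exceed 50 °C independently. Our extraction strips Cas9 away before any polymerase is present. First-round strands can therefore extend across the opposite protospacer, making all 22–25 matching bases available. We will impose no separate overhang requirement.

**Selection.** Candidates will be ranked in the ordinary way, favoring similar Tm values comfortably above the reaction temperature, unique binding sites and little predicted hairpin or dimer formation. The leading pair will be checked on DNA from the reference strain.

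**Calling results.** A culture will count as positive when a probe against the amplicon's middle gives a signal above a cutoff set beforehand from blanks. Each run will include reference DNA, a marker-free strain and a no-template control, and will be repeated if any control fails.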